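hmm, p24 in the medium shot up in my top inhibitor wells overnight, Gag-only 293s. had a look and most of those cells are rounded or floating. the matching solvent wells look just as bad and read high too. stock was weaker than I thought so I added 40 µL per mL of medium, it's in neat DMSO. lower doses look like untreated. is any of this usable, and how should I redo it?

The top dose isn't usable. Adding 40 µL per mL gives nearly 4% DMSO, enough to damage 293s overnight, and the matching solvent wells point to that as the cause. The extra p24 is almost certainly Gag from dying cells.

The lower doses may be fine if their own solvent controls match untreated cells. Recalculate their concentrations from the true stock strength, as they may simply have been too low to act.

For the repeat:

1. Make a fresh stock at 1,000 times the top dose, giving 0.1% DMSO. If solubility limits you, 200 times gives 0.5%, which 293s usually tolerate.
2. Dilute the series in DMSO so every dose gets equal solvent, then premix into warm medium and check for precipitate.
3. Treat triplicate wells at about 60 to 70% confluence, with solvent and untreated controls. Replace the medium gently at dosing to remove existing p24.
4. Harvest at the same time as before, spin out cells and filter at 0.45 µm. Keep the lysates so you can express release as a fraction of total Gag.
5. Measure viability or LDH release alongside, and exclude toxic doses.

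If you can't get a stronger stock, cap the curve at whatever 0.5% DMSO allows, or first test whether your cells tolerate 1% overnight.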